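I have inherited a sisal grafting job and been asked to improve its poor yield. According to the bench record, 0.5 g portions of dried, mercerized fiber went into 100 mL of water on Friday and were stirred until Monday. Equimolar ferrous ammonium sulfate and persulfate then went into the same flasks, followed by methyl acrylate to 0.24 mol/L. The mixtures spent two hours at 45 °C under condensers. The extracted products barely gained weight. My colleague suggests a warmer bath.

What state was the fiber in when the initiator arrived? Mercerized cellulose that goes into the reaction straight from drying can fail almost completely, probably because its pores are still closed. But these portions had been stirring in water for about three days and never left it. They have already had ample opportunity to swell, so I have no reason to start there.

My colleague's suggestion is the sensible one. At 45 °C this system can give very little grafting, and the working range is about 55–65 °C. I will keep the Friday-to-Monday schedule, add the initiator pair at 40 °C, wait 10–15 minutes, feed in the monomer slowly, and hold at 60 °C for two hours. I will run duplicates in the hood, with condensers and under air, measuring the temperature in the liquid.

After a water wash, 72 hours of Soxhlet extraction with acetone, and drying, I will express the gain as a percentage of the initial dry weight. If it stays small, persulfate dose and reaction time come next.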